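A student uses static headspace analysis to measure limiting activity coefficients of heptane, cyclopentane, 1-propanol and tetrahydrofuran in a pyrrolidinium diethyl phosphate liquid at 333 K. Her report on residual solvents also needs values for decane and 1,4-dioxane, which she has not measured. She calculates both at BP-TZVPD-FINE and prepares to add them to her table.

**1. What would she get wrong by reporting both numbers immediately?**

Her decane value could be about ten times too large. FINE tends to overestimate alkanes in these liquids, especially long ones, although it is the best starting level for ethers such as dioxane, and for alcohols and ketones. The COSMO-RS interaction model probably limits accuracy more than the quantum chemistry does.

**2. What should she try for decane?**

She should try BP-SVP-AM1, preparing both solute and ions with AM1 geometries followed by BP/SVP COSMO single points. This cheapest level generally lands nearest for hydrocarbons, though she should allow for a result around twofold low. BP-TZVP underestimates them more.

**3. Laboratories do not all find this pattern, so how can she verify it?**

She should predict her headspace values at all three levels, halving separate-ion results if the software has not. For every solute she calculates d = ln(predicted/measured). Within each family, the mean of d shows the bias, and the smallest √(mean d²) identifies the level to use. Correct ranking is insufficient, because it can survive tenfold errors.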